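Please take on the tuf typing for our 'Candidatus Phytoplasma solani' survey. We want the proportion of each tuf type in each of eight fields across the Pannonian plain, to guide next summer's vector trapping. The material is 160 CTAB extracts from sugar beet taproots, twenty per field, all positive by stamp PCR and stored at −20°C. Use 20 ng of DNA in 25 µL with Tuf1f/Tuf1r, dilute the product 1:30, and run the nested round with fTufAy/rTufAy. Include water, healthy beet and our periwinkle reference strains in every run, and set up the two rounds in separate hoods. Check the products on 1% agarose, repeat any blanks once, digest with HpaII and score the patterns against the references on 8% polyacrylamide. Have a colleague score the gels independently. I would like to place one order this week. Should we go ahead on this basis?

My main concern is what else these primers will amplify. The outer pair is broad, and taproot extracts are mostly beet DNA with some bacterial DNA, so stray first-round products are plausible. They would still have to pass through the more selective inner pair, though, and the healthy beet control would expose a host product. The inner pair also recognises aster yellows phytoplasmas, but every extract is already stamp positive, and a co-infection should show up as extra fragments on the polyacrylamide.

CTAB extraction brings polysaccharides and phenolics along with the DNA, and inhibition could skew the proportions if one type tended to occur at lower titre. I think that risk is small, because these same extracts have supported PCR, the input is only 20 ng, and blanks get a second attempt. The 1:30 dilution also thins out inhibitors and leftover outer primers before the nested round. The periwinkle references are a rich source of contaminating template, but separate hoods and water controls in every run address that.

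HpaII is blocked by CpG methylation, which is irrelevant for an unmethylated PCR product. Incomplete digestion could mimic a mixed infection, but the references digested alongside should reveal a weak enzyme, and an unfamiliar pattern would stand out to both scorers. Which infections could go uncounted or misnamed while every control passes? A type sharing a reference's HpaII sites would take its name, and a root that stays blank would vanish from the proportions. Reasoning shows those gaps, but their size had to be measured experimentally in beet, and the evidence so far is limited. These tuf primers can miss nearly half of stamp-positive roots, for reasons that are not established, and a different primer system recovers most. Beet also often carries tuf-d, which HpaII alone scores as tuf-b. Counting blanks on the first plate and sequencing several apparent tuf-b products would reveal both problems.

I would therefore amend this week's order to include fusAF1, fusAF2, tufBR1 and TaiI. Weak or blank samples will be rerun from the original extract with fusAF1/tufBR1, then fusAF2/tufBR1. Every product gets separate HpaII and TaiI digests, beside references amplified with the same primers. Roots that fail both systems will stay in each field's totals as untyped.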